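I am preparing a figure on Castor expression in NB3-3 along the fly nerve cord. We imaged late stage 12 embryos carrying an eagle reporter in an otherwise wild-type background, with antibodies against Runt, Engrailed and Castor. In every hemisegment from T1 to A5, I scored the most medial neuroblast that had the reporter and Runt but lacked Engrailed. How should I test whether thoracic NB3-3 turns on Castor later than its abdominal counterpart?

The words "most medial" matter here, because in T1 to T3 they select the wrong cell. A thoracic hemisegment has five Eagle-positive neuroblasts at this stage, against four in the abdomen if you include the NB6-4 glioblast. The additional cell, proposed to be NB3-4, sits where you expect NB3-3, and neither Runt nor Engrailed separates the two. An apparent delay in Castor could simply reflect a switch of lineage.

Before running any statistics, stain sibling embryos for the reporter, Msh, Engrailed and Castor, giving up Runt to make room. Exclude the Engrailed-positive pair. Among the remaining reporter-positive neuroblasts, score Castor only in the Msh-negative one. In the thorax, this true NB3-3 lies just lateral to Msh-positive NB3-4. The other Msh-positive cell, lying anterolaterally, is NB2-4.

Confirm your assignments in a separate batch with Deadpan and Ems, since NB3-3 expresses both. Each abdomen also provides a control, as it should lack an Eagle and Msh double-positive neuroblast medial to NB3-3. Support for NB3-4 remains limited, so note how often you see it. Then compare Castor within embryos.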